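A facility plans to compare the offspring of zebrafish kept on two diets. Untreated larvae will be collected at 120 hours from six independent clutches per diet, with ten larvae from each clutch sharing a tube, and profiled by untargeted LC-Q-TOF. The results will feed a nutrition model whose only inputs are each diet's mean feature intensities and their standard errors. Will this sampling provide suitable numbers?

Begin with what extraction does. Ten similarly sized larvae with metabolite levels x₁ to x₁₀ produce a mixture whose level is approximately

p = (x₁ + … + x₁₀)/10.

The average survives, and the individual values are lost. That causes trouble when profiles must be matched to morphology, as in drug exposures where severely abnormal larvae are metabolically distinct. There it pays to test singles against pools on your own instrument, since one larva can supply about as many filtered features as ten, though not every lab finds this.

This model, however, accepts only means and their standard errors. Each tube already estimates its clutch's mean, so nothing the model uses has been discarded. With six independent tubes, the diet's mean is

m = (p₁ + … + p₆)/6,

and its standard error is s/√6, where s is the standard deviation among tubes. The sample size is six because the clutch is the independent unit.

Collect the pools as planned, and give the model m and s/√6 for each feature and diet.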